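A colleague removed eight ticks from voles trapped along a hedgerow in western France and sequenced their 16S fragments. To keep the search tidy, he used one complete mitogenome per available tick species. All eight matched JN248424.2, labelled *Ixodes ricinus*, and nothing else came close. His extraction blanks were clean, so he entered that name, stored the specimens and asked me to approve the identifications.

All eight names rest on JN248424.2, whose 16S region matches *I. acuminatus*, a plausible tick on voles, despite the record's label. Neither a complete mitogenome nor a perfect match guarantees the species, and an absent alternative cannot compete. He should add several independently identified references for both species and other local candidates, trim them to his amplicon, and build a bootstrapped maximum-likelihood tree with his queries. Records falling outside their named species should be withheld. I would approve names once that placement agrees with morphology and COI.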